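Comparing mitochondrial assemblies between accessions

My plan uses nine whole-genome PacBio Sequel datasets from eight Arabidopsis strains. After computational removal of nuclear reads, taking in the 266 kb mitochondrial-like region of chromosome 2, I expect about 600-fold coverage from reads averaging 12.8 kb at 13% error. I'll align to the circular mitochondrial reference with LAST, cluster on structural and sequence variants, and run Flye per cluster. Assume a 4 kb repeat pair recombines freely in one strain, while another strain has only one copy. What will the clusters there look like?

A repeat with two copies can be written as A–R–B and C–R–D. Recombination adds A–R–D and C–R–B, and free exchange should bring all four to similar abundance. A read identifies its arrangement only if it crosses the repeat and anchors in both flanks, which takes about 5 kb. With 12.8 kb reads at 600-fold coverage, there should be several hundred such reads. The 13% error hardly matters when distinguishing unrelated flanks.

The nuclear filter deserves attention because the chromosome 2 insertion is almost identical to real mitochondrial DNA. Discarding everything that matches it would remove genuine reads over much of the genome, whereas removing reads anchored in nuclear flanks would leave only a modest background at nuclear depth. The stated 600-fold coverage is after filtering, and local depth would have to fall roughly tenfold to endanger detection. A coverage plot across the four flanks will confirm that enough reads remain.

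Reference alignment could also make the single-copy strain look mixed, since its reads may split where its structure differs from the reference. However, essentially all reads would split in the same way, marking a fixed difference and giving no basis for a second cluster.

The recombining strain should therefore show four groups of spanning reads, two parental and two recombinant, each holding roughly a quarter of the total. Viewed from any one flank, this is a roughly even two-way split. Reads ending inside the repeat will remain ambiguous. The single-copy strain should show one cluster with one pair of flanks. Flye should recover these local arrangements, although the contigs need not represent separate complete mitochondrial circles.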